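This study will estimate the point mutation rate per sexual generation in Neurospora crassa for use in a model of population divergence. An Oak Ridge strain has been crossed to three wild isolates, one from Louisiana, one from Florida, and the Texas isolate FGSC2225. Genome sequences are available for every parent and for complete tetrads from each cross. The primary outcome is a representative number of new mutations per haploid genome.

We will establish competence for repeat-induced point mutation (RIP) in each parent, using its rid sequence and clustered C-to-T or G-to-A changes in its own repeats. Mutations will be assigned by flanking polymorphisms, and each parent's rate will equal its detection-corrected 2:2 count divided by the number of asci. Only proficient genomes will enter the representative estimate. FGSC2225 is largely deficient and is not rescued by its mate, so including it would roughly halve that cross's rate. Because its deficiency may be partial, we will measure and report its rate separately.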